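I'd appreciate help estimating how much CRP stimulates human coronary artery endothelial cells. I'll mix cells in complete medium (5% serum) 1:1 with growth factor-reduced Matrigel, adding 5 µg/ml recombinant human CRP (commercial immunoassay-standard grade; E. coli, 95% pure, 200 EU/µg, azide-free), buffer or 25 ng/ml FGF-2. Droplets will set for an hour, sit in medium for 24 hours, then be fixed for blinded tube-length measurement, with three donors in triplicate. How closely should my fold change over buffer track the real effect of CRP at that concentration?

The comparison with buffer measures everything in the protein preparation, so the endotoxin figure matters. At 200 EU/µg, 5 µg/ml CRP brings 1,000 EU/ml, roughly 100 ng/ml of lipopolysaccharide. Coronary artery endothelial cells respond to around 1 ng/ml or less, and the serum supplies the soluble CD14 and binding protein that support this response.

For the contamination to be negligible, exposure would have to fall by at least a hundredfold. Even if the surrounding medium contains no CRP and dilutes the droplet tenfold or twentyfold, several ng/ml remain, after an hour at full strength. Twenty-four hours is ample for TLR4 signalling to change cytokine output, migration and sprouting. Neither the buffer nor FGF-2 controls for this, and all three donors would receive the same contaminant.

The fold change therefore cannot be expected to track the real CRP effect closely. The likeliest error is an overestimate, and the entire increase could come from endotoxin, although strong inflammatory activation can also impair tubes. No correction factor can be calculated from these arms. A useful estimate needs azide-free, verified pentameric CRP with endotoxin below roughly 0.01 EU/µg, preferably from human or mammalian cell material. If the present lot is also tested, it should be accompanied by lipopolysaccharide alone at matched activity and by CRP with and without a TLR4 inhibitor such as TAK-242.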